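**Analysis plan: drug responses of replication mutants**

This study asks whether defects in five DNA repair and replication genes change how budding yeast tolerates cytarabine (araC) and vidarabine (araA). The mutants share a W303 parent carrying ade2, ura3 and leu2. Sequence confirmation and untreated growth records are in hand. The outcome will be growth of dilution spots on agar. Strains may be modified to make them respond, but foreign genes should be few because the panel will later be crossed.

On defined medium lacking thiamine, adenine, uracil and leucine, yeast's response to these drugs is limited mainly by their first phosphorylation, while native uptake is adequate. We will therefore supply two kinases. Pairing a transporter with deoxycytidine kinase alone would add dispensable transport and risk weak araA activation, making sensitive mutants look tolerant.

1. **Construction.** Each test strain will receive one construct at LEU2. It will carry human adenosine kinase (ADK, for araA) between the TEF1 promoter and CYC1 terminator, and human deoxycytidine kinase (DCK, for araC) between the ADH1 promoter and terminator.
2. **Medium.** We will repair ade2 and ura3 separately and make all four omissions, using a thiamine-free nitrogen base. Adequate uptake cannot be assumed on rich medium.
3. **Dose selection.** Each drug will be titrated, starting around 10–20 μM, on the engineered parent, a kinase-free control and an engineered Pol δ proofreading mutant. That range comes from strains that also carry a transporter and thymidine kinase, so it may need adjusting. We will fix a dose that spares the parent but inhibits the proofreading mutant.
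4. **Scoring.** Threefold dilutions will be followed for five days. Each mutant will be compared with the engineered parent, allowing for its growth without drug.
5. **Expression.** Both kinases will be blotted across the panel. Differences that track kinase abundance will not be attributed to replication defects without retesting matched isolates.
6. **Specificity.** Gemcitabine should inhibit the parent and proofreading mutant about equally. A marked difference will prompt a strain check.
7. **Contingency.** Human ENT1 will be added if responses remain weak despite confirmed kinase expression.

The pair is sufficient in W303, but the assignment of each drug to its kinase rests on known substrate preferences. We will not claim that either gene is indispensable without testing single-kinase strains.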